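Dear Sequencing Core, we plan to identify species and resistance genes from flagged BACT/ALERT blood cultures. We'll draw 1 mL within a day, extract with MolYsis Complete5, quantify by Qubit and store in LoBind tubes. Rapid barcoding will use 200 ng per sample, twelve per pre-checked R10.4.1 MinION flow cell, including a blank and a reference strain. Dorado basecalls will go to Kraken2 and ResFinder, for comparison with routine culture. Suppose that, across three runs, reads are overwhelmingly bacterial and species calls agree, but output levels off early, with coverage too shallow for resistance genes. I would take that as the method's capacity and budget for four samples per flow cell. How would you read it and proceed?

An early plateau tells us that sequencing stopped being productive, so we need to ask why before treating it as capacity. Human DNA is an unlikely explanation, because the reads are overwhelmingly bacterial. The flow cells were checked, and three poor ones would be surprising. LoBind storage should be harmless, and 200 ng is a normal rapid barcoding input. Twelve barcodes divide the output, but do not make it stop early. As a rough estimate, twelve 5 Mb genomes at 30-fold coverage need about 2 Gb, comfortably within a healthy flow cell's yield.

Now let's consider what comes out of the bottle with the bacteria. Blood and medium components come along, and extraction adds reagents of its own. Any carryover would escape Qubit and could damage the pores that all barcodes share. Running four samples would leave that untouched. Which step have we taken on trust? We chose a host-depleting kit without testing whether cultured broth needs one, and overwhelmingly bacterial reads cannot tell us what we would get without it.

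Logic alone will not identify the source. What a small amount of experimental work suggests is that MolYsis extracts of blood cultures can have low A260/230 ratios and rapidly kill pores, and beads do not rescue them. The mechanism is unproven and results vary between laboratories. The firmer point is that flagged broth is usually about two-thirds microbial by sequence already, so we are risking the run for a modest gain.

I would read the plateau as probable preparation damage and postpone rebudgeting. We should extract untreated broth with an inhibitor-removal kit, with no host-removal spin, and pool only extracts with A260/230 of at least 2.2. Then we should repeat one twelve-barcode run, discard human reads in software, and check whether the pores survive longer.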